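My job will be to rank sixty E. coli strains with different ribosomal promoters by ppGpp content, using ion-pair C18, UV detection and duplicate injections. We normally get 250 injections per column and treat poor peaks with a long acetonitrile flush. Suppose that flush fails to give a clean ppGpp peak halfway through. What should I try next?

I would be relying on one kind of cleaning to remove every kind of dirt. Whatever is insoluble in the wash stays put and builds up, so washing longer achieves little.

Here the residue is probably divalent metal, which binds phosphates and resists organic solvent. Halfway means sixty injections, and ppGpp can split by 30–50. Integrating its sharp part would push later strains down my ranking.

So I'd try chelation before replacing the column. Having checked pH tolerance, I'd run 5% acetonitrile, 20–30 mL of 50 mM EDTA at pH 8.0, then 5% acetonitrile again, and re-equilibrate with ion-pair reagent. A ppGpp standard should regain its original shape. If it doesn't, I'll look for column damage. Better still, I'll schedule this from the outset, about every 20–25 injections. If standards recover but spiked extracts remain unmeasurable, I'll quantify ppGpp separately by anion exchange.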